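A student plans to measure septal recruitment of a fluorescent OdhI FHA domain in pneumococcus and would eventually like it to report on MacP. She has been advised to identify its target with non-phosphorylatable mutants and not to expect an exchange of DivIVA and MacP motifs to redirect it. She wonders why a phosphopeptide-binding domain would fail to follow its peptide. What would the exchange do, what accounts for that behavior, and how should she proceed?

Question 1. What does exchanging the motifs do?

In R800-derived pneumococci, it weakens recruitment without redirecting it. DivIVA continues to recruit the sensor, and MacP recruits nothing detectable despite being phosphorylated.

Question 2. Why does the sensor stay with DivIVA?

The cause is unsettled. Residues outside the motif do contribute: mutating either side of a predicted contact between a DivIVA helix and an FHA loop lowers recruitment, and mutating both lowers it further. That contact could explain the preference, or DivIVA could simply offer the most abundant or accessible phosphothreonine.

Question 3. What should she do?

She should assign the signal genetically, which works under either explanation. She changes each candidate's phosphoacceptor threonines to alanine, confirms by anti-phosphothreonine blot that the others remain phosphorylated, and images each mutant beside wild type. She should expect only the DivIVA mutation to erase most of the signal. For retargeting, the first thing to try, still untested, is transferring the second surface together with the motif in cells lacking the DivIVA phosphosite. This would probably fail if abundance or accessibility drives the preference. She should adopt that construct as a MacP reporter only if it gives a signal that disappears when MacP is made non-phosphorylatable.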